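An acceptance rule written for robust examples will turn away real ones that are weak or odd. I've been reading about proton currents in small, fragile immune cells from mouse tumours. The currents are so tiny that electrical leak distorts the voltage at which they reverse, and standard criteria would probably reject many valid recordings. Better to identify the channel by its responses to pH and a known blocker.

That bears on my next job.

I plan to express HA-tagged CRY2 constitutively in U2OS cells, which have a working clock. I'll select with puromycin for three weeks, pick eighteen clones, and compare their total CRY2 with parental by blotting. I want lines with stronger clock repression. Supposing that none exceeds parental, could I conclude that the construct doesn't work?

My band intensity corresponds to their current amplitude: an easy test that a real positive might fail. The match isn't exact, because their small signal is there from the start, whereas mine could be made small by the very activity I want. A more sensitive blot wouldn't fix that.

CRY2's relative CRY1 can, when stably expressed, end up below the parental total despite far more mRNA and stronger repression. It probably does so by turning down its own gene and the PERs that stabilize it. Support is thin even for CRY1, so for CRY2 I can only suspect it. Still, I might abandon a good construct.

I couldn't conclude failure, and I won't make increased total protein a condition for keeping a clone. I'll look for full-length HA signal, keep even the faintest, and measure DBP mRNA against empty-vector cells harvested alongside. Reproducibly lower DBP in independent clones would show that the construct works.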